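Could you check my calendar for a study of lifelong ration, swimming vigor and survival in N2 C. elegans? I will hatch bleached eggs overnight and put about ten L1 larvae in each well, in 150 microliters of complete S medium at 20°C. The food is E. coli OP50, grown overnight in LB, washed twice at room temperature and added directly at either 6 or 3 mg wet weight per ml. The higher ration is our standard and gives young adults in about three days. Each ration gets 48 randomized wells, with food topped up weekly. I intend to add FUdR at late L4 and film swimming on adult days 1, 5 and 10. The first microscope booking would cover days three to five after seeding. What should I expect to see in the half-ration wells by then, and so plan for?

At 3 mg per ml, each well starts with 0.45 mg of bacteria, or about 45 micrograms per larva. A young adult weighs only a microgram or two, so even allowing for inefficient conversion, ten worms should reach adulthood with much of their food remaining. The suspension is also still dense, on the order of a billion cells per ml. Halving an ample supply should have little effect on how quickly larvae can feed, although the rations may diverge in their effects as adults draw them down between weekly additions.

Could anything else make the lower ration poorer than it looks? Washing removes the LB, so there is little to support bacterial growth and blur the comparison, and the cells go in fresh, without storage or killing to reduce their food value. Complete S medium supplies cholesterol and minerals equally to both groups. Live bacteria consume oxygen, but that burden is lighter at half ration, and your standard wells already develop on time. The overnight hatch is a short arrest shared by all the larvae.

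FUdR would matter if the half-ration worms lagged substantially, because it blocks DNA synthesis, and exposing younger larvae can leave abnormal adults whose poor swimming might be blamed on diet. With this much food, however, I would expect a lag of hours at most, and you are adding it at late L4, a stage you can recognize. A glance at the vulva in both groups before dosing is enough to cover that.

Expect young adults in the half-ration wells at about day three, swimming normally, and established adults on days four and five, perhaps slightly smaller than the controls and with essentially no deaths from the ration. I am fairly confident of that timing, though not to the hour. Keep the first booking as it is and use it for adult day 1. Counting from there, your adult day 5 and day 10 films will fall at about days seven and twelve after seeding for both rations.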